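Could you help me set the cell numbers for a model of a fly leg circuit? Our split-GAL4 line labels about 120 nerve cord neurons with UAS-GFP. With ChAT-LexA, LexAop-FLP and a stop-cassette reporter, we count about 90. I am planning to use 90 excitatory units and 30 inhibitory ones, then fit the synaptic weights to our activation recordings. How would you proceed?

Your 90 and your 120 were counted with different reporters in different genotypes. The intersection may include neurons absent from the GFP pattern, so neither the 75% cholinergic share nor the 30 remaining cells is established. Fitted weights could compensate for wrong cell numbers and conceal the mistake.

First, measure composition in the UAS-GFP parent flies. Stain for GABA and use in situ hybridisation for ChAT and VGlut, whose antibodies mark cell bodies poorly. In each cord, divide marker-positive GFP cells by all GFP cells. Build the model from those fractions, treating the sign of glutamatergic connections separately.

Second, if any recordings used intersection flies, count all three transmitter intersections alongside the parent. A sum exceeding the parent beyond counting error indicates shared cells, outside cells or both, although an equal sum does not prove containment. Check overlap with GABA staining, compare anatomy, and examine controls without FLP or one hemidriver.

Until you have the direct fractions, leave the ratio as an unknown and allow for outside neurons contributing to any intersection recordings.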